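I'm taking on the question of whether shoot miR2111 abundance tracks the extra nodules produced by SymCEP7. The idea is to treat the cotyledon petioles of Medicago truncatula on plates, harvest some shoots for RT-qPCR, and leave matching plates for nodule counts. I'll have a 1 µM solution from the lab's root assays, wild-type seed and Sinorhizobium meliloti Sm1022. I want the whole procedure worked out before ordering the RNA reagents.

The natural first move is to put the existing solution straight onto the petioles. That would reduce nodule number, even though the same solution increases it on roots. I'd be measuring miR2111 in inhibited plants while trying to explain promotion, and no care with the qPCR would repair that. Petioles need 10 pM to 10 nM. Stopping at 100 nM would leave me with no detectable change in nodules to relate the RNA to.

1. I'll pour 50 ml of nitrogen-free Fåhraeus agar per 150 mm plate, sloped at 15°. Seedlings will grow at 23°C under 16-hour days, with their shoots held away from the agar.
2. After confirming that our peptide is over 95% pure, I'll mix one part of the 1 µM solution with 99 parts sterile water and filter sterilize the resulting 10 nM solution.
3. I'll assign replicate plates to peptide or water, and decide in advance which are for RNA and which are for counting.
4. When seedlings are four days old, I'll put 10 µl on the petioles and then inoculate the roots with 500 µl of Sm1022 at an OD600 of 0.01. Shoots need no head start. Waiting until the next day appears to forfeit the boost, and although that finding is unreplicated, doing both in one session is easy.
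5. I'll bring the droplets back to 10 µl every day for five days.
6. I'll harvest treated and control shoots together at each RNA time point, and count nodules on the remaining plates 14 days after inoculation.
7. If we want a root-treated comparison, those plates will get 500 µl of the undiluted 1 µM solution about 48 hours before inoculation. The shoot dilution gives no detectable increase on roots.

For each independent batch, I'll then plot the change in normalized miR2111 against the change in nodule number, both calculated for 10 nM relative to water.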